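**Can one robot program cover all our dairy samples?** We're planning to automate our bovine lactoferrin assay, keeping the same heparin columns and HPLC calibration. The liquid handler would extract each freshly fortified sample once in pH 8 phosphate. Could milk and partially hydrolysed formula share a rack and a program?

**Best answer:** Your peaks count only the lactoferrin that survives preparation, whoever does the pipetting. That single extraction suits milk but loses roughly half the addition in some partially hydrolysed formulas, which external calibration won't correct.

Outcomes vary across labs, so run spiked and unspiked triplicates of each product through two warm rounds of 200 mM phosphate, pH 8. Keep that program wherever 90–110% of the spike returns. Route products below 90% to a second reservoir holding 200 mM phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20 at pH 6.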